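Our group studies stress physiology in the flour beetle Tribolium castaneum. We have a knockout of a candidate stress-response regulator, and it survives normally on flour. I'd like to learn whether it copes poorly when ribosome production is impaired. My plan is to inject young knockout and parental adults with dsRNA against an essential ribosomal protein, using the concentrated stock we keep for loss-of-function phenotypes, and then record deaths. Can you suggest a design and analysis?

Work out how far to dilute that stock before comparing the lines. Concentrated dsRNA is appropriate for abolishing a gene's function, but your question requires a stress that a normal beetle can partly withstand. If ribosome production nearly stops, the regulator is unlikely to help, and both lines may die at the same rate despite a real difference in tolerance.

1. Inject parental adults with a broad dilution series, such as the stock and four successive tenfold dilutions. Beetle RNAi is potent, so be ready to go lower. Include a control dsRNA, such as one against GFP.
2. Use one dsRNA preparation and a fixed injection volume, and standardize age, sex, diet and temperature. Stay with adults so that failed development does not confuse the result.
3. Select an amount that reduces parental survival noticeably but mildly. Give this step the most care. Around 15–20% off mean survival is a provisional goal, drawn from sparse nematode evidence, so check it by taking two doses into the main experiment. Recalibrate for any other dsRNA.
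4. Inject both lines at those doses, and give separate groups from each line equal amounts of control dsRNA.
5. Measure the ribosomal protein transcript by qRT-PCR. Unequal silencing could otherwise pass for unequal tolerance.
6. Apply a log-rank test to the treated lines at each dose. Also compare their proportional costs, using 1 − (mean survival on target dsRNA / mean survival on control dsRNA). Adult beetles live many months, so if you stop early, use restricted mean survival to the same cutoff in all groups.

A larger cost in the knockout supports a protective role for the regulator. Should both lines die rapidly and in step, dilute further before accepting a negative answer. Should both match their controls, inject more.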